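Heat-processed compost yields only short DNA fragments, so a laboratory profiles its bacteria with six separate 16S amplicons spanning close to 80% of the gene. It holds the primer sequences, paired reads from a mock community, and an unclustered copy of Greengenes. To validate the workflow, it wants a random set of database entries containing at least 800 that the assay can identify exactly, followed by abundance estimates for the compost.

Start by counting how many entries in the whole database would produce data that no other entry produces. Everything else depends on that fraction, p, and it follows from how reads arise.

1. Define the possible templates. Expand entries having at most three ambiguous bases, drop the rest of the ambiguous entries, and keep distinct sequences.
2. A template yields reads only where primers bind, so model PCR with about two mismatches permitted per primer.
3. The sequencer reveals only part of each product. Keep the bases read and remove the primers. Each entry now has a six-part signature, with "not amplified" as a possible part.
4. Equal signatures give equal data at any depth. Group them, and set p = amplified single-member groups / total entries. Repeat region by region to see each contribution.

Gene coverage appears nowhere in this ratio. An added region can split a group, but an entry becomes unique only when its last neighbour is split off. With so many near-identical references, expect p near 0.4, compared with about 0.2 for V4. The evidence covers only one panel and database. Clustering should raise p, while duplicates or shorter reads lower it.

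5. Each random draw succeeds with probability p, so N draws yield a mean of Np with variance about Np(1−p). For 99% confidence, choose the smallest N with Np − 2.33√(Np(1−p)) ≥ 800. That is about 2,190 at p = 0.39, or 2,440 at a safer 0.35. Verify the draws against all entries and compare the yield with Np.
6. All regions sample the same community. Assign reads to regions by primer, fit one abundance vector by maximum likelihood, and report shared signatures as groups.
7. On the mock community, check precision, recall and each organism's ambiguity, exp(−Σ q ln q), where q holds its candidates' normalised frequencies. This is the effective number of candidates, so however steeply it falls, a value above one still means several remain.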